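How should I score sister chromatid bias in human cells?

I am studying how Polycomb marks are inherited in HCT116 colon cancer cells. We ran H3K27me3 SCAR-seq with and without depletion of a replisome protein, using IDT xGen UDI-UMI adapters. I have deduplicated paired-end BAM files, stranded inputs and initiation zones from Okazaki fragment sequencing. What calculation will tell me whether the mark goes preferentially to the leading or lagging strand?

The customary score is (F − R)/(F + R), where F and R count forward and reverse read 1 alignments, but with your adapters it would probably exchange leading and lagging. The xGen UDI-UMI design is reported to read out the nascent strand's complement. Use (R − F)/(R + F), provided your software has not already reversed the strands.

Start with counts per million in 1 kb bins, smoothed across 30 bins on either side. Subtract stranded input, set negatives to zero, and drop bins where both strands are under 0.3. These are mouse stem cell settings, so they may need tuning. Average the score around your initiation zones. A rise from negative on the left to positive on the right means leading-strand enrichment.

Orientation matters far more than those settings, and the evidence for the reversal is only a methods note citing the supplier. Test it by running a known sample through your whole workflow. H4K20me2 from MCM2-2A mouse stem cells, scored around mouse initiation zones, should come out strongly leading.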